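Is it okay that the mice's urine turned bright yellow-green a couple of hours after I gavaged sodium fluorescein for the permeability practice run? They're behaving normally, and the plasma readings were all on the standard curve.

Yes, that's completely expected. Sodium fluorescein is a small molecule that is partly absorbed even by a healthy gut and then excreted by the kidneys, so bright yellow-green urine within a couple of hours is normal and doesn't itself indicate a leaky barrier. It should fade within a day or two. With the mice behaving normally and the plasma readings on the curve, you can go ahead with the real experiment.

The main thing to watch is that the urine is intensely fluorescent, so a trace from the fur, tail or your gloves can inflate a plasma reading. Wipe and dry the sampling site before bleeding, change gloves if they get wet, and keep the interval from gavage to bleed the same for every mouse, because plasma levels change quickly. A note on the cage card will also stop the stained bedding from alarming the animal care staff.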